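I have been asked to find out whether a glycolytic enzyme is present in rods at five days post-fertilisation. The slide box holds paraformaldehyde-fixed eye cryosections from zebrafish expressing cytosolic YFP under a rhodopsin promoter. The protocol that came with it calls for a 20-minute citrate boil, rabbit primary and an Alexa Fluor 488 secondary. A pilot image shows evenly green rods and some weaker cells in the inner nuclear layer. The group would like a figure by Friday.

I should move the enzyme to Alexa Fluor 647 and keep green as my rod marker. Although a citrate boil can extinguish GFP, I cannot extend that to YFP, which may stay bright enough to explain everything in those pilot rods. Adding lithium borohydride is no dependable fix, because YFP, like DsRed, can tolerate both treatments.

The even fill tells me nothing, as the enzyme and reporter should both be cytosolic. I will record rod expression as undetermined. The inner nuclear cells may be real positives if they lack the reporter and the antibody is valid.

Reports from other labs disagree about survival, so I will photograph an unstained slide before and after boiling, using the pilot exposure, beside a boiled non-transgenic sibling. Only a drop to sibling background would free green for an antibody.

The new staining also needs a no-primary slide from this same YFP line. If rods show far-red signal that vanishes on that slide, and the antibody validation holds, I have my figure.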